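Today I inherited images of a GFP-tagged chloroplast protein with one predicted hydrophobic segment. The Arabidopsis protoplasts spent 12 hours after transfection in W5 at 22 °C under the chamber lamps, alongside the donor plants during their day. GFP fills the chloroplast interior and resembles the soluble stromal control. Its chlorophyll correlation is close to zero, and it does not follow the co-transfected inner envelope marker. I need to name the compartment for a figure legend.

A possible membrane protein appearing in the stroma makes me check how the cells were kept. After dark incubation, that pattern can be misleading because import carries on while delivery to thylakoids can stall. These cells, however, had growth light throughout expression, at the right time of day for the plants. That explanation does not apply, and there is no reason to order another incubation.

I can read the images in the ordinary way. The signal is inside chloroplasts, so the fusion was imported. Thylakoid association would give substantial chlorophyll overlap, roughly 0.7, which is absent. Low overlap alone would leave the envelope open as a possibility, but the fusion does not track that marker either. Its resemblance to the soluble control completes the case, and a predicted hydrophobic stretch does not outweigh it.

I will write that the fusion localizes to the stroma, give both correlations with their spread across cells, and state the incubation conditions. The figure will show the stromal control beside it.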